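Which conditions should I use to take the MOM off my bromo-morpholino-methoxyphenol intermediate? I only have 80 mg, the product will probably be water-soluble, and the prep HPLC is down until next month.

Use HBr, made from acetyl bromide in methanol, and isolate the hydrobromide by evaporation. The by-products are volatile, so you need neither an aqueous workup nor HPLC. Make sure the starting material is clean first, since it is much easier to column now.

Such an electron-rich ring can lose its bromine in acid, especially if it is para to the new OH and ortho to the morpholine. HCl can then give the chloro analogue too, which you would struggle to remove, whereas with HBr any bromine released can probably go back on. If yours is meta to the OH and para to the methoxy, 1.25 M methanolic HCl (2 mL, one to four hours) should be fine.

Dissolve the 80 mg (0.24 mmol) in 2.4 mL of dry methanol, cool to −60 °C under nitrogen and slowly add 72 µL of acetyl bromide (four equivalents), as it reacts exothermically. Stir cold for 30 minutes, then at room temperature for about 12 hours, following the loss of 44 mass units by LC-MS. Substrates vary, so try 2 to 3 mg first at the same concentration.

Stop as soon as it finishes, and avoid heating. Watch for ions 78 below the product (des-bromo, no doublet) and 44 below it (chloro, 3:1 pair). Keep out chloride salts and electron-rich scavengers, which could trap the bromine. I would also avoid TFA in dichloromethane, where the released formaldehyde is more likely to attack the ring. Work in the hood, as MOM cleavage can generate traces of carcinogenic halomethyl ethers.

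Evaporate at 30 °C or below, co-evaporate twice with methanol and triturate with dry ether. Do this in a tared vial and pipette off the liquid to avoid filtration losses. Dry under high vacuum and store under nitrogen in the freezer, away from light. If it stays gummy, freeze-dry it from water.

If the trial shows debromination, use half the acid concentration and keep it near 0 °C. If the product needs cleaning, a 1 to 2 g C18 cartridge eluted by hand with water and increasing acetonitrile will stand in for the prep. If you need the free base, load it onto SCX, wash with methanol, elute with 2 M ammonia in methanol and concentrate promptly, because free aminophenols oxidise readily.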